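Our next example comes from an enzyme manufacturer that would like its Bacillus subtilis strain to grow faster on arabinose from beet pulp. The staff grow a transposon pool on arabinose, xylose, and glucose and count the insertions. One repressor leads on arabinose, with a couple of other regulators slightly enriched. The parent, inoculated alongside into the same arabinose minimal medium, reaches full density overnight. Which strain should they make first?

Ask what the winner was competing against. Had the parent been unable to use arabinose, even feeble growth could have produced a giant score, and we would look for a second repressor and build the double immediately. But this parent grows to full density overnight. The pathway is open, and the winning mutant beat cells that were themselves dividing well. So we read the ranking in the ordinary way. Delete the leading repressor in frame, compare its lag, rate, and final density with the parent's in replicate, and leave the smaller hits for later.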